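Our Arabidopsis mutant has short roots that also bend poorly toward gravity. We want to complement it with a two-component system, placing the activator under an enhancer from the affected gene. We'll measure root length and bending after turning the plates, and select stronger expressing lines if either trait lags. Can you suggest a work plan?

Reading a lagging trait as low dosage could overlook harm from the activator construct itself. Fly drivers made with the Lgr3 enhancer R18A01 disturb glue spreading on their own, hiding its rescue although puparium shape recovers fully. This may or may not extend to plants. Grow activator-only seedlings with the gene intact beside construct-free siblings, and assess length and bending separately. If both are normal, explore dose, timing and coverage. If either suffers, replace the construct with an unrelated driver that covers those tissues and causes no defect alone.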